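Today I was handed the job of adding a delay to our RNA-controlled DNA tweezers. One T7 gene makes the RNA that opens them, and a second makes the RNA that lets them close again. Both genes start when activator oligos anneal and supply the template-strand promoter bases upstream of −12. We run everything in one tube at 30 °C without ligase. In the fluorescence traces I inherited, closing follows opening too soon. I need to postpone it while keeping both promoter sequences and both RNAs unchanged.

My first thought was to use less polymerase, but that would hold back opening too. I need something that acts on one gene, and the strand carrying the nick does that.

Both promoters currently have template nicks, so they should run close to intact speed. I will leave the opening gene alone. For the closing gene, I will order a continuous template strand with an upstream docking arm, a non-template strand starting at −12, and an activator supplying the missing non-template bases. I will add at least one activator per gene.

It feels backward that restoring the strand being read should slow things down. Weaker polymerase binding at a non-template nick might explain it, though that is unproven. I will plan on that RNA's response taking about twice as long, without mistaking the delay for poor annealing.

That factor comes from only a handful of constructs. I will therefore test the closing transcript in both layouts, with intact and activator-free controls and one enzyme batch. I need onset and half-response times, since by morning a saturated signal would hide the difference.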